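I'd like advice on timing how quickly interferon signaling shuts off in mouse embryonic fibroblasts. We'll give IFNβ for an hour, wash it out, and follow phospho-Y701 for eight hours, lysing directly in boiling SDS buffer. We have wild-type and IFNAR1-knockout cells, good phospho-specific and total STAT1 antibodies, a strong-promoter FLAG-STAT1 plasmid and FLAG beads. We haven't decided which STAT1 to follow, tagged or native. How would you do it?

Most people would fret about phosphatases acting after harvest, but boiling SDS will stop them.

The choice that matters is whether to add extra copies of the thing you're tracking. A decay curve reports shutoff only if the signal depends on the input you withdrew, and an overproduced protein may go on being modified regardless. With FLAG-STAT1, the curve could settle on a plateau unrelated to the IFNβ pulse, and you would report sustained signaling after the receptor had fallen silent.

Transient overexpression can be enough to phosphorylate STAT1 on Y701, including in fibroblasts that lack IFNAR1. The kinase is unidentified, and it isn't clear why other labs' systems behave well. Beads won't help, because the tagged molecules carry the background.

Follow native STAT1 in cells that have never been transfected. The native band in a transfected culture is no substitute, as it can become phosphorylated too. Collect untreated and treated samples of both genotypes, and express each time point as phospho-Y701 over total STAT1, relative to untreated cells.

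Should you later need the tag, pilot it with those same controls plus empty vector, without presuming that the knockout will be empty of signal. Try expression close to the native level, and proceed only if knockouts show little phosphorylation and wild-type cells give a clear rise.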